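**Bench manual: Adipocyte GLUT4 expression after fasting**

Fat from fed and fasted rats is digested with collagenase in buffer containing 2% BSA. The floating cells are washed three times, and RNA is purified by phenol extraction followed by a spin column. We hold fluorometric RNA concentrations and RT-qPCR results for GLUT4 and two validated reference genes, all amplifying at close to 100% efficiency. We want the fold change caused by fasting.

1. Keep the existing isolation. BSA needs to be dropped from digestion when fresh adipocytes are lysed for western blots, because washing leaves enough to inflate total protein and create a misleading band near GLUT4. Here the readout is purified RNA, and albumin contributes to neither target nor reference signal.
2. Subtract the mean reference Ct from each GLUT4 Ct to obtain ΔCt, which corrects for input.
3. Subtract the fed group's mean ΔCt to obtain ΔΔCt. Report fold change as 2^(−ΔΔCt), because each cycle approximately doubles the product.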